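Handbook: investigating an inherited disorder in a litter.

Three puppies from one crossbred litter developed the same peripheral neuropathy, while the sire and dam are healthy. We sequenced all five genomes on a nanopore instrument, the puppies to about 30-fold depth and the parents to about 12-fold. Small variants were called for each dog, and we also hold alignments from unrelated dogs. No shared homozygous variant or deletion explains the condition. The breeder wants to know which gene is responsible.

The parents have shallow coverage on a platform that struggles with homopolymers, so either could carry an allele that was never called. Demanding one call from the sire and one from the dam would then erase the gene. With an independent miss probability m per carrier, the loss is 1 − (1 − m)², or about 2m, of true pairs found in the puppies.

1. Start from the puppies alone. List all genes where the three share at least two rare heterozygous coding or splice-region variants. Ignore parental calls and known disease associations, so that neither can exclude the answer.
2. Tag each variant as called in sire, dam, both or neither, because this supplies phase.
3. Rank sire-plus-dam pairs highest, but keep pairs with an unassigned variant. Littermates are very unlikely to acquire the same mutation independently, so a missed call, parental mosaicism or a shared artifact is more plausible.
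4. View all five dogs' alignments at each unassigned site, because even a confident reference genotype can be wrong. Compare alternate read counts, depth, strand balance and nearby indels. Parental reads like the puppies' favor inheritance, whereas sparse reads decide nothing.
5. View the unrelated dogs too, because systematic errors recur in them.
6. Drop a pair on inheritance only with read evidence, such as a healthy parent plainly carrying both variants of a fully penetrant disorder. One database homozygote beside a repeat is also insufficient grounds, as it may be miscalled.
7. Sanger sequence the remaining variants in all five dogs to establish segregation, and test predicted splice changes in RNA.
8. Tally well-supported unassigned variants inside and outside repeats, and account for each gene the strict filter would remove. Evidence for this approach is limited, and the tally shows how much it matters here.

Expect extra artifacts and pairs in cis on the first list. Alleles missed in the puppies will still be missed.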